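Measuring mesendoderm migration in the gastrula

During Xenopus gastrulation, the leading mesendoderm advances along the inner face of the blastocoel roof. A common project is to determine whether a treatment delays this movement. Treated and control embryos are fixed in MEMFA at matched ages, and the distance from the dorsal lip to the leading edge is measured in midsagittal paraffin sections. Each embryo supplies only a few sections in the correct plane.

Clear the embryos in pure xylene for 12–16 hours before they enter wax. The leading edge is rich in yolk, and if it fragments, a normal embryo may appear delayed or be impossible to score. Conventional practice would limit so small a specimen to about 30 minutes for fear of brittleness, yet overnight treatment is reported to improve the cutting of yolky stages. Slow replacement of alcohol within the yolk, with poor wax entry as a result, is a plausible but untested explanation.

In the full sequence, at least one hour of fixation is followed by 24 hours in 70% ethanol and successive one-hour baths of absolute ethanol and absolute isopropanol. The overnight xylene comes next. Paraffin infiltration then takes one hour at 65°C, and the blocks are cut at 8–10 μm. Both groups must be processed identically.

Because the evidence is qualitative, surplus embryos should be sectioned first and inspected for retained vegetal yolk and a continuous roof. The benefit has not been established with other fixatives, longer periods in hot wax, or older tissue containing little yolk.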